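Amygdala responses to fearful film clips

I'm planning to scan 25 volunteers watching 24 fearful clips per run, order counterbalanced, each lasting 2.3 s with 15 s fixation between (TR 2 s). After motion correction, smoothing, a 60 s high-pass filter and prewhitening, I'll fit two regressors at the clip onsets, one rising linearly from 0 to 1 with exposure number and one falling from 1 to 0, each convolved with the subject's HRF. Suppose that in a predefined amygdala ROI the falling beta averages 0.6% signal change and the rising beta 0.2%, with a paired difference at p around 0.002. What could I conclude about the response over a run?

The obvious reading is that the amygdala response declines over the run. The falling beta estimates the response to the first clip and the rising beta the response to the last, so the fitted response drops from 0.6% to 0.2%.

Because the regressors share onsets, you might wonder whether they are too collinear to separate. However, one weights early clips and the other late clips, giving a correlation of roughly 0.5 and a variance inflation of only about 1.3. Their overlap adds noise without biasing either beta, and your paired test across subjects already includes that noise. The clips also recur every 17.3 s, well within the range your filter passes, so the change in their amplitude survives filtering. Counterbalancing keeps particular clips from creating the trend.

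The straightforward reading therefore holds. The response habituates across the run, with the linear fit showing a fall of about 0.4 percentage points, or roughly two thirds of its starting size.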